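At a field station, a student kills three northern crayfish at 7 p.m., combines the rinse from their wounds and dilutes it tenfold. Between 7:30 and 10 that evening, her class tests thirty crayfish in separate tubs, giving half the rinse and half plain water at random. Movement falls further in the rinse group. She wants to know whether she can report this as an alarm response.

How do such data arise? Wounds release chemicals that make nearby crayfish slow down, while water controls capture the disturbance of delivery.

When does fresh preparation cause trouble? Over many days, daily donors cost extra animals and confound donor with date. Freezing one pool in daily portions avoids both, although results differ between laboratories and thawed cue needs checking against water.

Does that concern apply here? It does not, because one batch served every trial within three hours. She can compare the groups as usual and report a clear difference as an alarm response.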